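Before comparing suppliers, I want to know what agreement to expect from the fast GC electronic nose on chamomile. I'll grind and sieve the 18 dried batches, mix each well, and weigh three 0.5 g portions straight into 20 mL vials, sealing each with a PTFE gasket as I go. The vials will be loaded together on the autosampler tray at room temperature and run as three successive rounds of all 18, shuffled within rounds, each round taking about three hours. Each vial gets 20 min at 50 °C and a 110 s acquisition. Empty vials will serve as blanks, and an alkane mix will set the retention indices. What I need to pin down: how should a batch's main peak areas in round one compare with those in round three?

A batch's main peak areas should be essentially the same in rounds one and three, within ordinary replicate scatter. As a rough estimate, expect relative standard deviations of a few percent to about 10%, with small peaks somewhat noisier.

The third portion waits about six hours longer than the first, and nine hours at most in total. Could the powder lose or change its volatiles in that time? It would have to leak, or react appreciably at room temperature. These vials are sealed at weighing, so anything that evaporates stays in the headspace, and dried chamomile has too little water for much enzymatic or microbial activity. Oxidation of its main volatiles is slow on this timescale. Every vial then gets the same 20 min at 50 °C, which largely sets the headspace that is sampled. Each is also a fresh portion, so earlier injections cannot deplete it.

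I'll run the sequence as planned and use the spread of each batch's three portions as the repeatability against which to judge supplier differences.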